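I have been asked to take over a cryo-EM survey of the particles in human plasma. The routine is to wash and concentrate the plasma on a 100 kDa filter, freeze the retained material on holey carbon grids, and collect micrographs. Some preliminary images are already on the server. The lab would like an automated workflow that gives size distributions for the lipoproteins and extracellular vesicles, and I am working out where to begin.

Choosing a preparation for each target comes first, because that decides what any software can find. For simply detecting VLDL, the filter will do. For clearer VLDL and vesicles, I want size exclusion on a 35 nm column. For LDL sizes, I need NMR or a trial of a dedicated isolation such as density ultracentrifugation.

Why can't one sample do everything? The filter holds back fibrinogen, immunoglobulins and, despite washing, a good deal of albumin. Seen through 50–200 nm of ice, they form a mottle that conceals LDL, although LDL far outnumbers VLDL. Picking everything would give me a distribution short of small particles. The column removes the mottle, but LDL and HDL are depleted with it.

Next I need pilot images in which membranes are resolved. Motion-corrected direct-detector movies at about 32 electrons/Å², with 0.55 nm pixels and −5 µm defocus, are a sensible start. I will base collection size and frequency cutoffs on what I count there.

Then I can define a good filtered-plasma grid. It has thin, vitreous, probably mottled ice, with solid-looking VLDL of roughly 30–80 nm that lack a bilayer. Small vesicles, near 50 nm, will turn up only occasionally. I will insist on neither vesicles nor LDL, and I will treat 18–25 nm spots as tentative.

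Only then comes automation, restricted to what I can recognize myself. Teaching the model bilayers, with abundant liposome examples, avoids losing large vesicles that are rare in training. A Hough circle transform gives diameters while coping with partial rings and rejecting carbon edges. I will annotate images from every preparation to see how far protein degrades detection.

Finally, I should compare a fixed amount of purified LDL in buffer and in our retentate, since support for the masking is qualitative and limited to pooled healthy plasma. Thinner ice or more dilution might help, but I would have to test that. I must also remember that carbon adhesion keeps counts from being concentrations and that vesicles beyond 200 nm can flatten.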